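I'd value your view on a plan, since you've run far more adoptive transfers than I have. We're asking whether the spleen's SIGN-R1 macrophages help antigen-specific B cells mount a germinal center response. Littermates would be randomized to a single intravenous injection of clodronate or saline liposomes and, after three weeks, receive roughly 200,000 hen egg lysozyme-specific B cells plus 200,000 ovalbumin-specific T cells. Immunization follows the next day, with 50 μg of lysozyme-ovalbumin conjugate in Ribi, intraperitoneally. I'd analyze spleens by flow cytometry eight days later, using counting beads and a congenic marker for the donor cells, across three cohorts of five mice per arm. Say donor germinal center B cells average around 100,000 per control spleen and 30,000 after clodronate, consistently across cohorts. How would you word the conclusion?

The comparison is between a spleen recovering from clodronate and one that was never depleted, so the question is what still differs at three weeks besides SIGN-R1 macrophages. Clodronate initially removes red pulp macrophages, CD169 metallophilic macrophages and some dendritic cells, and marginal zone B cells fall too. Saline liposomes cancel the effects of lipid and injection, but none of that collateral loss.

The delay does most of that work. Roughly, red pulp macrophages and dendritic cells return within one to two weeks, and metallophilic macrophages and marginal zone B cells largely recover by two to three, whereas SIGN-R1 macrophages take a month or longer. To explain a 70% reduction, another population would need a substantial lasting defect. Some lag is plausible, especially in metallophilic cells, but it is less likely to dominate than the continuing absence of SIGN-R1 macrophages. Staining a few extra spleens at transfer for SIGN-R1, MARCO, CD169, F4/80 and CD1d would document this.

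Counting also assumes that donor cells settle equally in both arms, since beads cannot correct for unequal engraftment. However, follicular entry depends mainly on chemokines and integrins rather than these macrophages, and little active drug should remain to harm the graft. A roughly threefold seeding deficit is unlikely, and donor counts before immunization would readily reveal one.

The result would therefore support the hypothesis. Suitable wording is: "Clodronate treatment three weeks before transfer reduced donor splenic germinal center B cell numbers by about 70% on day eight after immunization. Given the delayed return of SIGN-R1 marginal zone macrophages relative to other populations, this supports a role for them in an optimal germinal center response." The staining should accompany that statement, while claims of an absolute requirement or a direct action on B cells would go beyond the data.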